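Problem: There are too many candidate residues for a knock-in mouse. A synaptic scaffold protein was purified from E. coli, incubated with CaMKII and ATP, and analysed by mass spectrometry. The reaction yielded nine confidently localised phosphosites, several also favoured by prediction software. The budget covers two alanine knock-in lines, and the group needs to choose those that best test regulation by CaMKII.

Possible cause: The list may include phosphate added during expression. Bacterial kinases can modify serines, threonines and tyrosines in proteins with no kinase activity of their own. Neither localisation scores nor predictions establish which enzyme acted, so ranking by them could waste a mouse line.

Action: Find out what CaMKII added before ordering animals.

1. Split one preparation into untreated, no-kinase, inactive-kinase and complete samples.
2. Blot and map them together, searching all three residue types. Retain sites that appear or rise with active CaMKII. A region not covered in the baseline remains unresolved.
3. Mutate the retained sites and check for reduced incorporation from gamma-labelled radioactive ATP, which reports only fresh phosphate.
4. Look for the best candidates in mouse tissue, since sites on recombinant protein need not be used there.

Caution: Stripping the substrate with phosphatase does not replace the baseline, because some phosphate may resist removal. The frequency of bacterial modification is not established. If the untreated protein shows none, proceed with ordinary controls.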